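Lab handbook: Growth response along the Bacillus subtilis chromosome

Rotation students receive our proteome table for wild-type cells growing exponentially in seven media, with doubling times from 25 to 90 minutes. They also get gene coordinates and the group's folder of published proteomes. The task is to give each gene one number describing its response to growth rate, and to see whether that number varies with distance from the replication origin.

1. Use all wild-type, steady-state datasets whose growth rates span twofold or more. One table can misstate signs and even reverse the positional trend.
2. Fit ln(copy fraction) against growth rate within each, keeping laboratory offsets out of the slopes.
3. Average each gene's slopes with weights of 1/(standard error)² to favor precise fits. Watch for accidentally tiny errors.
4. Recompute the correlation with position from about 100 random condition subsets at each of several sizes. If it keeps strengthening through full size, noise probably still weakens it.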